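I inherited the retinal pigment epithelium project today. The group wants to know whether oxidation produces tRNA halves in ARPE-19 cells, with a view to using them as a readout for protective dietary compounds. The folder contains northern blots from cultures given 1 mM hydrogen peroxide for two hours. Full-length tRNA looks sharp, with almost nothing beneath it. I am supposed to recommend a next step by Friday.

I could report that oxidation does nothing, but what does a visible half require? An RNase must escape RNH1, and yield rises if the RTCB ligase also stops working, probably because nicks go unrepaired. In U2OS cells, peroxide inhibits RTCB without detectably freeing the RNases. My empty lanes could mean the same thing.

Arsenite is tempting because it frees them. But it spares RTCB, and its cleavage persists with N-acetylcysteine (NAC), making it a poor basis for testing antioxidants.

I need menadione, which triggers both events in a NAC-sensitive way. I'll try 100 µM for two hours, beside vehicle, 5 mM NAC, and both compounds together. I'll look for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met that vanish with NAC. Since NAC can consume menadione directly, I also want rescue by a non-thiol antioxidant.

Meanwhile, I'll reprobe the old membranes for precursor tRNA-Tyr fragments. Finding them would suggest that peroxide did reach RTCB.

Findings elsewhere are mixed, and retinal cells may differ, so Friday's recommendation is a pilot varying dose and time.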